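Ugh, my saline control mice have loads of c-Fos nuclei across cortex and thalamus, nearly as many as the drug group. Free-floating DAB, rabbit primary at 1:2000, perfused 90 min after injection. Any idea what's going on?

Most likely the Fos is real and comes from the injection experience. Handling, a needle and a change of room readily activate cortex and midline thalamus, and 90 minutes catches the protein near its peak.

The quickest test is to stain two or three undisturbed home-cage mice alongside your saline sections, including a no-primary control. These are the possibilities, likeliest first:

- If home-cage mice are low and saline mice are high, it's the procedure. Strong label in the hypothalamic paraventricular nucleus supports stress, and you can check that on existing sections. Handle daily for about a week, with saline injections on the last three to five days, and return mice to their own cages after dosing.

- If home-cage mice also have dark nuclei in a regional pattern, suspect background activity. Work at a fixed time a few hours into the light phase, avoid cage changes for two or three days, and move cages to the testing room the day before. Perfuse elsewhere, promptly after anesthesia, and alternate the groups.

- If nearly every nucleus is pale to medium brown, the staining is probably too strong. For some rabbit Fos antibodies, 1:2000 is concentrated enough with ABC and DAB to make basal expression look positive. Try 1:2000, 1:5000 and 1:10,000 on home-cage and drug sections, then use the dilution that separates them best, with a fixed DAB time.

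- If the no-primary sections stain, it's detection background, though that rarely looks like crisp nuclei. Quench in fresh 0.3% hydrogen peroxide for 30 minutes and check your blocking and secondary dilution.

Titrate on spare sections before committing more animals. You can also recount this cohort blind, with one intensity threshold across groups, in the regions where you predicted an effect. That may reveal a difference hidden by faint nuclei, though it can't remove real stress-induced Fos. If habituated controls come down and the drug group falls with them, the drug may simply add little in those regions.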